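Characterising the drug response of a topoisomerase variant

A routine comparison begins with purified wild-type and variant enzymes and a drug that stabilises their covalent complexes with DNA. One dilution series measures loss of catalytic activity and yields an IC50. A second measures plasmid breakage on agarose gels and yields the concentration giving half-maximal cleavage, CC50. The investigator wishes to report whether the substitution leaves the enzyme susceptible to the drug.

The usual first move is to tabulate both concentrations and call the variant sensitive if neither has risen. However, a drug may still block catalysis while trapping very few complexes, and a tiny cleavage response can reach its midpoint early. A resistant enzyme can therefore show an unchanged IC50 and a reduced CC50.

Classification requires the height of the curve. Titrate to saturation at matched enzyme and DNA concentrations, after verifying drug-free activity. Record the induced product, nicked or linear, as a percentage of input DNA, without rescaling. Fit

cleavage = baseline + A × c^h/(CC50^h + c^h),

where c is drug concentration, h is the Hill slope and A is net maximal cleavage. Each enzyme needs its own baseline, since background can reach 10–15%.

Report A(variant)/A(wild type) with replicate uncertainty. Sensitivity requires preserved height and potency, whereas a markedly lower A or higher CC50 supports resistance. A fivefold fall is substantial, but no threshold is validated, and smaller losses are partial responses. The evidence covers few bacterial enzymes, so test the call in otherwise identical cells, where a second sensitive target may mask resistance.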